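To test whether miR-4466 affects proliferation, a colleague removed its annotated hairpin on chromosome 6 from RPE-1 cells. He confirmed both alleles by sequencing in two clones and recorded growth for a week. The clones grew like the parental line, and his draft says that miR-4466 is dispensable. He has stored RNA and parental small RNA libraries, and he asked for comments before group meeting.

The draft assumes that the clones lack miR-4466, which has not been measured. Its sequence also occurs in the 5′ external transcribed spacer of ribosomal DNA (rDNA). Older assemblies left out most of these repeats, and hundreds remain in his clones. They may or may not supply mature RNA. Findings on rDNA-matching microRNAs vary among labs, and whether miR-4466 survives this deletion is unresolved.

The most important check uses the stored RNA. He should quantify mature miR-4466 in both clones and parental cells, against a blank of synthetic RNAs lacking it. Knocking down Drosha or Dicer would not answer the question, because RNAs of this kind often withstand that treatment.

He should then trace the source:

1. List candidates by searching a telomere-to-telomere assembly with the mature sequence, leaving off the chromosome 6 flanks.
2. Remap the raw libraries, keeping multimappers and rDNA reads. Count against the annotated locus, housekeeping controls and one whole rDNA unit of about 45 kilobases, intergenic spacer included. Signal on that unit pools many copies.
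3. Inspect stranded PRO-cap starts and PRO-seq 3′ ends for matching boundaries, separating loci by reads that reach beyond the common sequence.
4. Because ribosomal precursor transcription overwhelms run-on data in this spacer, use NET-seq made with α-amanitin and rRNA depletion. Seek reproducible peaks of roughly 50 nucleotides with predicted hairpins, and verify their edges in a second cell type.
5. Estimate survival as mature output from other sources over total mature output, which the clone-to-parent ratio approximates. Repeat counts will not do, as many copies are silent and their number varies between people.

If the RNA is absent, his conclusion is reasonable for these growth conditions. If much remains, he has shown only that the deleted segment is dispensable.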